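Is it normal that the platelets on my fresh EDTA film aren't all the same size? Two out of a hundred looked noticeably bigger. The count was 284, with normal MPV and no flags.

Yes, that's normal. Platelets naturally vary in size, with most about 1.5 to 3 micrometers across, and a few larger ones turn up on healthy films. Two in a hundred, with a count of 284, a normal MPV and no flags, needs no repeat or follow-up.

For future films, the neighboring red cells make a handy ruler. A large platelet is roughly half to nearly the full width of one, while a giant platelet is as wide or wider. Size becomes worth a closer look when large forms make up a substantial share, giant or pale agranular ones keep appearing, or the count is abnormal. You can record this one as normal platelet morphology.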